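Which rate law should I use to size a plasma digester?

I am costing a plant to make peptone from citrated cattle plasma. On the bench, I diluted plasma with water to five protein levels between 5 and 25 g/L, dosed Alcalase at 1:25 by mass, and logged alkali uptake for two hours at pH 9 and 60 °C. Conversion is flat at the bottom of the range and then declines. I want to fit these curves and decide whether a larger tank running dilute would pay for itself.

Best answer: Hold off on fitting. A substrate inhibition model might match those curves, but your salts and anticoagulant rose in step with protein, so the model would assign their effects to protein. The flat region is no safe baseline either. Dialysable material can cost about a third of the measured hydrolysis even at 5 g/L, and around half in stronger mixtures. You could buy a larger tank and keep most of the loss.

Collect the design data this way:

1. Split one lot of plasma. Hold part untreated, and dialyse the remainder in the cold against distilled water, using a membrane of roughly 14 kDa cutoff.
2. Renew the bath until its conductivity remains close to the fresh water value, around 1 µS/cm.
3. Assay the retained protein. Its concentration will have shifted, so recalculate every dilution and Alcalase dose.
4. Run both feeds under your existing conditions, at 5 and 25 g/L at least.
5. Calculate the degree of hydrolysis as DH (%) = 100 × V × N / (m × α × h). V is mL of base, N is its normality, and m is grams of protein. For your conditions, α is 0.992 and h is 8.3 meq/g.
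6. Compare the heights and slopes of the two DH-versus-loading plots, and verify any gap with a free amino group assay to help rule out a titration artefact.

If the decline vanishes after dialysis, it does not belong in a protein inhibition term. Cost a smaller tank with a desalting stage against your dilute option. If the plant will take untreated plasma regardless, size it from the untreated curves, treated as an empirical description of that feed.

Should the peptone have a size specification, also compare peptide distributions at matched DH, because stronger mixtures may give fewer small peptides.

These expectations rest on limited evidence, so use your own paired runs in the budget. The responsible solute is unidentified. Before paying to change anticoagulant, add citrate back to dialysed plasma and see whether it matters.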